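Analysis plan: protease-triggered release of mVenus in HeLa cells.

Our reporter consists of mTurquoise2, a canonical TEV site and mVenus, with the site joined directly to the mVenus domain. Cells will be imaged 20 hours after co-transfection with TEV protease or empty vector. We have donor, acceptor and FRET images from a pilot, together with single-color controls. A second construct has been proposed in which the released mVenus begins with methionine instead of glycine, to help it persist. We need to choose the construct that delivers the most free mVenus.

The first question is how much reporter gets cut. A site beside a folded domain can remain mostly intact overnight, probably because access is restricted. Methionine at P1′, the position after the cut, can then nearly abolish cleavage despite being tolerated in vitro.

1. We will calculate FRET efficiency E in each cell, correcting for bleed-through and direct acceptor excitation. For each construct, R = E(with protease)/E(without protease), and the cleaved fraction is approximately 1 − R. A large residual will count as uncut reporter unless shown otherwise.

2. We will titrate the protease plasmid at constant total DNA. If R keeps falling with dose and varies widely among cells, cleavage has not plateaued. Under first-order kinetics, a variant with relative rate f leaves R^f. Taking f as very roughly 0.1 for methionine, a half-cut reporter would become more than nine tenths uncut.

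3. Our preferred redesign will therefore keep glycine and insert a charged spacer of about ten residues, such as a FLAG epitope, between the site and mVenus. We expect nearly complete cleavage with much less protease. All designs will be compared at the same subsaturating dose, since saturation hides differences.

4. We will track the calibrated donor-to-acceptor ratio. A rise from one toward two would suggest loss of released mVenus, which we will test with a proteasome inhibitor. The spacer may preserve the fragment and make methionine unnecessary.

5. We will accept a construct when a modest protease dose gives R near zero, little scatter between cells and a ratio near one.

These expectations rest on limited evidence from HeLa cells. Spacer charge and length have not been separated, and the proteasome's role is tentative. Methionine combined with a spacer is untested and would need its own titration.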